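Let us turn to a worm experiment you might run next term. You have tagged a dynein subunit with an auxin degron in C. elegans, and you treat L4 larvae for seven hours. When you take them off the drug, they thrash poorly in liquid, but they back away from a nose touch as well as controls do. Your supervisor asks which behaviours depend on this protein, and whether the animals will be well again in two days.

Most of you would cross nose touch off the list. But a behaviour can outlive its protein by hours, and the protein can stay low for days after the drug is gone. Nose touch could fail tomorrow while thrashing improves.

So begin by leaving worms on auxin and timing each behaviour's decline, from about 1 to 24 hours. Stagger the starts to match ages at testing. Use your intended stage, because larvae and adults can lose behaviours in opposite orders.

Now ask two questions. Is seven hours shorter than the onset? Then a normal score at removal tells you little. Does low protein, washout included, outlast that delay? Then watch for a late defect.

Measure protein and both behaviours at removal, one day later and two days later, with controls of the same age. Include untreated tagged worms with and without TIR1 to detect leakiness.

We know this pattern from just one protein, and it is less likely if yours returns quickly. And until the protein is fully back, please do not call a lingering defect irreversible.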